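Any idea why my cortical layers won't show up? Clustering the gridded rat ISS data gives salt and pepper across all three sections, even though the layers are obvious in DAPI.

Most likely your squares hold too few reads, so the clustering is following sampling noise. ISS is sparse, and a small square may catch only part of one cell. Check the median reads per square. If it is only a handful, try 50 to 100 µm squares or Gaussian smoothing with a sigma of 25 to 50 µm, aiming for roughly 50 to 100 reads per neighborhood. Drop nearly empty squares, normalize, and cluster on 10 to 20 PCs at low resolution.

If counts are already decent, the clusters may reflect read depth or cell types found in every layer. Clusters that differ mainly in total counts need better filtering and normalization. If glial, vascular or interneuron genes define them, restrict the analysis to laminar genes or use a method that includes neighbors, such as BANKSY.

The quickest check is to plot raw spots for whichever layer markers you have, such as Cux2, Rorb, Bcl11b and Foxp2. Visible bands mean the analysis is fixable. No bands means you should inspect decoding quality and registration between cycles, since good DAPI says little about either.

If the panel simply lacks good layer markers, draw the layers on DAPI and compare expression between them.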